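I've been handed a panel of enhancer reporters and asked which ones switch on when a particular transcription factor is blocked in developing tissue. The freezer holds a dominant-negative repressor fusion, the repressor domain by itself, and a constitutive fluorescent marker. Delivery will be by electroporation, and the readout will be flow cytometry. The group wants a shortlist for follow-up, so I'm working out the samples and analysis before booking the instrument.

Most people would first test fusion against repressor alone and keep every significant increase. That overcalls, because the fusion can push up even unrelated enhancers by about 2- to 4-fold. An enhancerless construct can sit near zero under both effectors and miss this entirely. I need to measure the general rise with a working enhancer.

1. Most importantly, I'll include a reference enhancer from an unrelated cell type in this tissue, preferably several. It needs the same backbone and countable signal at harvest. If the factor specifically controls it or its cell type, it's disqualified.
2. I'll add an enhancerless reporter for leakiness, one reporter known to be induced, and one known to be repressed. The last two must move in opposite directions.
3. Every reporter goes in with the fusion and, separately, with the repressor alone, always with the marker. I'll use about four biological replicates in each of two independent experiments.
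4. I'll compute F, the mean percentage of marker-positive cells expressing the reporter with the fusion, divided by that mean with the repressor alone.
5. Then S = F(candidate) / F(reference). The shortlist requires a significant rise and S clearly above 1 in both experiments. I can fit a reporter-by-effector interaction on log percentages and require the multiplicity-adjusted confidence interval for S to lie above 1.
6. I'll inspect the raw percentages, since high baselines cap F and tiny ones make it unstable.
7. For hits, I'll check overlap with a second-color reporter for the induced cell type. That confirms where they're active, though it can't establish specific induction.

Anything that rises like the reference gets reported as indistinguishable from background, whatever its p-value. Modest real responses may hide there, and passing doesn't prove direct regulation. The 2- to 4-fold range rests on little evidence, so I'll rely on my own references.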